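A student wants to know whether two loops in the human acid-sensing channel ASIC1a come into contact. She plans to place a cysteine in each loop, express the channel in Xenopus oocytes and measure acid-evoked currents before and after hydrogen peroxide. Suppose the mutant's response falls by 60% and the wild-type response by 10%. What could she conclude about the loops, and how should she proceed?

**1. Would that difference show that the loops are joined?**

No, because it does not show that the loss takes two cysteines. In the related channel ENaC, expressed in oocytes, a lone engineered cysteine can make peroxide substantially more inhibitory, and DTT does not undo the loss. One possible reason is oxidation of the thiol to sulfinic or sulfonic acid, neither of which DTT reduces. Several other ENaC cysteine mutants show no such excess, so she should regard the sensitivity of each ASIC1a site as unknown. Wild type carries neither cysteine and cannot answer that question.

**2. Which experiment separates the two interpretations?**

The essential addition is both single mutants, treated exactly like wild type and the double mutant. For each construct, she obtains stable acid responses at a fixed voltage, applies 0.045% peroxide for 3 minutes, washes for 1 minute and measures again. She then applies fresh 10 mM DTT for 2 minutes and takes a final measurement. In ENaC work, background is defined by finishing with 10 µM amiloride. Here she subtracts the holding current before each acid pulse. She divides each response by that oocyte's starting response and compares these ratios across constructs. A single mutant that loses more than wild type and stays down after DTT disqualifies peroxide for this pair. If neither does, peroxide remains useful.

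**3. Suppose one single mutant does show that loss. What comes next?**

She changes to brief, dilute copper, which largely avoids the problem at an affected ENaC pair. Her starting conditions for ASIC1a are 1 µM copper sulfate for 40 seconds, a wash, and 10 mM DTT for 1 minute. Copper may link only some channels or form a metal bridge that DTT also removes, so its effect need not equal that of a complete disulfide. She should run all four constructs in fresh oocytes and report copper-induced linking if the change requires both cysteines, persists after washing and reverses with DTT.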